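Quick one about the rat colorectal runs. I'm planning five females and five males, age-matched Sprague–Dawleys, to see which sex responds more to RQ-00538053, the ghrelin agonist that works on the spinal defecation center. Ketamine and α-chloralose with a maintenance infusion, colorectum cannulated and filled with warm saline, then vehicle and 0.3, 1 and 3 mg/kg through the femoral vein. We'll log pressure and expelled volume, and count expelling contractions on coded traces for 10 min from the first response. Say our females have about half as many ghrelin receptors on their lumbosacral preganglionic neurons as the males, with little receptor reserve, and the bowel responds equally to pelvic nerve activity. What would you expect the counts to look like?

Let's follow the signal from drug to spinal receptor to pelvic nerve to bowel. With little receptor reserve, halving the receptors roughly halves the drive at a given occupancy. The bowel responds equally in both sexes, so that deficit should carry through to fewer expelling contractions. Each expulsion has a threshold and a recovery period, though, so we shouldn't expect an exact twofold ratio.

Could unequal entry into the cord mislead us? To erase the difference, females would need about twice the occupancy, which means at least twice the spinal concentration, and no concentration would suffice once males are near saturation. Intravenous dosing by weight bypasses absorption, our short window limits the influence of clearance, and nothing here suggests a sex difference in barrier permeability that large. Delivery might adjust the gap, but it is unlikely to erase it or be its main cause.

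We should also consider the counting window. Starting at the first response sensibly allows for different latencies, but vehicle and weak doses may give no response to start from. If we set a maximum wait and score those runs as zero, the comparison holds.

So we expect counts to rise with dose in both sexes, with males responding more. Vehicle should give few or no expelling contractions. At 0.3 mg/kg, males are likely to begin responding while females stay near baseline. At 1 mg/kg, we expect repeated expulsions in males and a weaker, less consistent response in females. At 3 mg/kg, females should respond more clearly but still fall short, very roughly half the male count, with a narrower gap if males have reached the bowel's maximum contraction rate. Expelled volume should follow the same direction.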